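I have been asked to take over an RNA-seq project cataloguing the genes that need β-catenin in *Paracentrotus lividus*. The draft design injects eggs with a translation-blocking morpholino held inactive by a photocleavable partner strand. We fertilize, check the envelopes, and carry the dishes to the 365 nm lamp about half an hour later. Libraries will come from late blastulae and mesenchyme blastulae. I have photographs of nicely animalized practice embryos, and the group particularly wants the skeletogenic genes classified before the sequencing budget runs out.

The lamp has to come before the sperm. Although we inject eggs, the block only starts at illumination, and whatever β-catenin is translated before then stays available. About 20 minutes of production after fertilization is enough to bring skeletogenic genes to roughly control levels by qPCR. Sequencing measures the same transcripts, so I expect the draft design would leave *alx1* and *tbr* off our list despite their dependence. The photographs cannot reassure me, since either schedule animalizes embryos.

I will split the injected eggs, illuminating one set before fertilization and its siblings 20 minutes afterward. I also need irradiated uninjected and unirradiated injected controls. Before paying for libraries, I will check that early release matches the plain morpholino phenotype and silences a reporter bearing the target site.

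Collections at about 10 and 15 hours will separate activation from maintenance. Reduced *foxA* and *gcm* will show that the later release worked. Genes lost only with early release go down as dependent, with brief production sufficient. The published timing has little replication behind it, so I will repeat ours across crosses.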